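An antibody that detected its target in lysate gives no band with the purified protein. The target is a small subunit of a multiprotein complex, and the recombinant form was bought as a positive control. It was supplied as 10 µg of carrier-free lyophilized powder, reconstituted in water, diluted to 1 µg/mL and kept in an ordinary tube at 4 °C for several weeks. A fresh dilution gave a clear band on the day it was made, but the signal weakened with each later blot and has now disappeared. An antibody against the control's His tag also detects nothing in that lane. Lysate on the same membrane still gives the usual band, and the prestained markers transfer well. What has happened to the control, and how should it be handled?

The protein has most likely adsorbed to the tube. At 1 µg/mL with no carrier, ordinary plastic can bind much of what is there, and losses continue during storage. Losing the His signal too points to missing protein, while the lysate band shows that your antibody and transfer work. Degradation or aggregation over weeks in water at 4 °C may have contributed, and the same handling changes address both.

- Discard the dilution and return to the concentrated stock, or a new vial if none remains.
- Spin new vials before opening and reconstitute as the datasheet directs, usually to at least 100 µg/mL.
- Freeze single-use aliquots at −80 °C in low-binding tubes, and dilute only on the day, in buffer containing 0.1% BSA if carrier is acceptable.
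- For a western control, it is easiest to dilute straight into SDS sample buffer at 1 to 5 ng/µL, heat, and freeze aliquots. Load about 10 to 50 ng.

To check, run a fresh dilution beside the old one. You can also rinse the emptied old tube with a little hot sample buffer and load that. A band from the rinse confirms adsorption, although a blank doesn't exclude it. If the fresh dilution also fails, load about 100 ng of stock directly, and replace the vial if that is blank too.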